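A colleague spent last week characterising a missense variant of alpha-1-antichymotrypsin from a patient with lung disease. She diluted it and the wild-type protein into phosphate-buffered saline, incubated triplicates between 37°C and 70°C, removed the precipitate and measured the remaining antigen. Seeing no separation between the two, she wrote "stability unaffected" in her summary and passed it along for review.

Her conclusion holds only for dilute saline. Macromolecular crowding, as found in cells, pushes proteins to associate and can expose instability that this design misses. More replicates would not fix that. She should repeat the incubation with four sets together: each protein in saline and each in 30% Ficoll. Wild type needs Ficoll too, because its own midpoint may move. After normalising to matched 4°C samples, she should compare the variant's midpoint deficit between media. A clearly larger deficit in Ficoll would overturn her summary.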